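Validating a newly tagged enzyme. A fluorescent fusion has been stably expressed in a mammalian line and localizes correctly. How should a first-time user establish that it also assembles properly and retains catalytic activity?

Compare the fusion with untagged enzyme for both native size and specific activity. First, confirm by western that it is full length, with little free fluorescent protein. Then check assembly by fluorescence-detection size exclusion chromatography or native PAGE, allowing for the tag on each subunit.

Next, capture it on anti-tag beads and measure initial rates, normalized to enzyme amount. Process parental cells and a catalytically dead fusion alongside it. Activity within roughly twofold of untagged enzyme is usually reassuring.

Endogenous subunits can copurify and supply activity, so the strongest test is rescue of a knockout line at near-native expression. If assembly or activity is poor, move the tag to the other terminus, lengthen the linker or use a strictly monomeric fluorophore.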